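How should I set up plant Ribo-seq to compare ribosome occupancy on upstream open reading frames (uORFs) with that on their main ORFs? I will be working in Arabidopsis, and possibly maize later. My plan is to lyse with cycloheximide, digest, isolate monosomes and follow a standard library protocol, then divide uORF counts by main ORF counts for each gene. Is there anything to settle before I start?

Settle the gel cut, because you cannot recover discarded fragments afterwards. In both species, cytosolic ribosomes produce footprints of about 21–25 nt alongside the long ones, even with cycloheximide present. The standard 27–36 nt slice leaves them behind.

An even loss would cancel in your ratio. However, short footprints can be enriched across the first 25 or so codons, which may cover an entire uORF but little of a main ORF. The narrow slice therefore probably depresses the ratio, though this has not been demonstrated and the effect could be small. Labs also get different results: short reads are usually a minor class, but can rival the long ones. Here is how to test your own material.

1. Cut about 20–38 nt from the monosome RNA for two or three replicates. Existing libraries with that range will do. This recovers both classes, although whether it gives more accurate occupancies is still an open question.
2. Plot both read ends around stop codons to define the classes. At the two peak lengths, expect periodic reads whose 5′ ends coincide and whose 3′ ends lie roughly 7–12 nt apart.
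3. Normalize each class separately, for plotting only, and look for relative enrichment of short reads near starts and stops. A modest short-read peak does not mean a failed library.
4. Count a short leader read only when it is inside a uORF and in frame, since some leader fragments might be protected by other proteins or RNA structure. Use the same frame filter for both classes and both ORFs, including start and stop codons.
5. From raw counts, calculate each ratio with all footprint sizes and again with just 27–36 nt.

If the two barely differ, report the ratio with its size window. If they differ consistently enough to change your conclusion, stay with the wide slice and give short, long and combined values. For your first gel, cut 20–38 nt.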